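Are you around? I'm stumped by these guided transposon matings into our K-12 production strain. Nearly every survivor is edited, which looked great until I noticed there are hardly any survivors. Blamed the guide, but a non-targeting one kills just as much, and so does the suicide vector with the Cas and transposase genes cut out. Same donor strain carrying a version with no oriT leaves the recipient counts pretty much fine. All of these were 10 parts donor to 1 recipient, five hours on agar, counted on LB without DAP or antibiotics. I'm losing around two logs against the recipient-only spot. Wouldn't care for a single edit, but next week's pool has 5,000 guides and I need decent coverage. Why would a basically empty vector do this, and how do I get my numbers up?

My best bet is lethal zygosis, where recipients die from being mated over and over. Natural conjugative plasmids prevent this by making an entry-exclusion protein in their new host, but standard suicide vectors lack the gene, so even an empty one can kill. Your harmless no-oriT donor ties the killing to transfer, and nearly universal editing without selection suggests transfer is saturating.

I'd consider these causes, in order:

1. Repeated transfer is stressing the envelope. Fewer donors and shorter matings should help. If your donor uses RP4/RK2, also add its exclusion gene, trbK, to the vector (a few hundred bases, with a promoter and ribosome-binding site active in the recipient). It must travel on the transferred DNA. Inside the transposon it protects, but persists and may affect fitness or later RP4 matings. The backbone avoids that, but protection there is unproven, so compare both.
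2. Something left on the backbone is toxic in the recipient. Check for ccdB or another toxin the donor is protected against, and compare with a minimal oriT vector. If that is harmless, change backbones.
3. Incoming DNA is triggering SOS and inducing a prophage in your production strain. Mate plain MG1655 alongside it. If only yours dies, check its genotype for prophages and repair defects. Gentler mating should help here too.

Tomorrow, try donor to recipient ratios of 1:10, 1:1 and 3:1 for one, two and four hours, with your current condition and recipient-only spots as references. Keep recipient input constant and DAP in the mating agar. Plate without DAP, both with and without selection for the insertion, and choose the condition giving the most edited colonies per input recipient, even if the edited percentage falls. I expect about 1:1 for one to two hours to be close, which may suffice if you can't reclone the pool by next week. Once you have the trbK vector, test it against the original at 1:1 and 10:1. Restored survival at 10:1 indicates lethal zygosis. If editing lags, wash off the DAP and allow a few hours at your transposition temperature before selecting.

For 5,000 guides, aim for at least 500,000 independent edited cells (100-fold coverage), counted before outgrowth so siblings don't inflate the number. Lighter mating also reduces the chance of several guides entering one cell, so check a dozen clones for multiple insertions.

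If nothing helps, scale up and pool spots. Even 1% survival from a billion recipients leaves ten million cells, which is ample if sequencing shows even guide representation.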